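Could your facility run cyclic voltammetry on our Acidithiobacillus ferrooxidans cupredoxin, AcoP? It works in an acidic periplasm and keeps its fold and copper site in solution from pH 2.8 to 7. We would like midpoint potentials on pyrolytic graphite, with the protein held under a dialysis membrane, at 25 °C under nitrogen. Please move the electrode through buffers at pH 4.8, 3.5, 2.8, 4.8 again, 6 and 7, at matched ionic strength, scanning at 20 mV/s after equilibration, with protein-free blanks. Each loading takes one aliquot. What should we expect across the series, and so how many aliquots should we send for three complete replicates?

The midpoint potential of a cupredoxin generally rises as pH falls, because protonation favours the reduced state. Expect that direction for AcoP, by up to about 59 mV per pH unit where one proton accompanies the electron, and less elsewhere. Matched ionic strength, fixed temperature and nitrogen remove the obvious competing influences, while blanks identify the graphite's own surface waves.

One loading per series would mean three aliquots, provided the protein stays unchanged throughout. However, the readings at pH 6 and 7 come from protein that has already sat on graphite at pH 2.8, whereas the first reading comes from fresh protein. Your stability range applies in solution. Much of the current may come from adsorbed molecules, and acid changes the charge on both protein and graphite, which could cause reorientation, unfolding or copper loss at the surface. The membrane prevents protein from diffusing away, but cannot prevent those changes, and an inactive layer could obstruct intact molecules. There is thus a real risk that the peaks will fade or shift in acid and fail to recover, compromising the last two points.

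Your return to pH 4.8 already tests for this, so no separate pilot is needed. It cannot restore a damaged layer, though, and with only three aliquots a failure would leave you without three complete replicates.

Please send six, and let the first return to pH 4.8 decide how they are used. If the midpoint and peak shape recover with a clear signal, we will finish each series on one loading and three aliquots will be spare. If they do not, each replicate will get a fresh loading on repolished graphite for pH 4.8, 6 and 7, and we will report the acid values as possibly reflecting surface-altered protein.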